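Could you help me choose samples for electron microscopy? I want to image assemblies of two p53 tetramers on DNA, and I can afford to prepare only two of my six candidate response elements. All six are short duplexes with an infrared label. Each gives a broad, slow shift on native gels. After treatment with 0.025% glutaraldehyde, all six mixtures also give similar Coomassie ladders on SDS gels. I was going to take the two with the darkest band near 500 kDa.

Choose by the DNA signal in that band. p53 forms ladders without DNA, so Coomassie could lead you to empty assemblies. Although glutaraldehyde reacts poorly with duplex DNA, mildly fixed p53 carries short duplexes through cold SDS electrophoresis, and your label will show which assemblies are loaded.

1. Bind each duplex under matched conditions for 15 minutes at 25°C, then fix for 20 minutes at your present concentration. Include protein alone, nonspecific DNA and a binding-defective mutant.
2. Add SDS buffer without heating, and run a 4–12% MOPS gel at 4°C.
3. Scan the dye, stain the protein and overlay the images.
4. In each lane, divide the double-tetramer dye signal by the single-tetramer dye signal near 260 kDa.

Favour the two highest ratios. A good site should approach 0.6, whereas nonspecific DNA gives about a quarter or less. Confirm your choices by competition and on native gels before making grids. The fraction of DNA retained is unknown, so these ratios are not affinities, and they leave the geometry for microscopy to settle.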